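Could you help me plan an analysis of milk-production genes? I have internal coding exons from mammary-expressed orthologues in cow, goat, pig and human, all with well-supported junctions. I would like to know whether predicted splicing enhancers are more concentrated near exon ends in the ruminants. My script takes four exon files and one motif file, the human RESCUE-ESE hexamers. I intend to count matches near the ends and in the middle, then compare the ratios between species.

Your plan is suitable. Comparisons like this can go wrong when each species brings its own predicted list and one list runs against that species' boundary trends, as the C-rich zebrafish hexamers do. You are applying a single, well-supported human list to four mammals. Differences between lists cannot create your result, and you are not carrying the motifs into a distant group with different boundary trends. Proceed with the ordinary scan.

1. Match orthologous exons across the four species, counting each exon once even if it occurs in several transcripts. This keeps differences in annotation depth from weighting the comparison.

2. Define a 5′ flank, a 3′ flank and a central core, using the same widths in every species. Leave out the codon touching each junction, which overlaps the splice site signal. Keep exons long enough for the three regions not to overlap.

3. Slide a six-base window along the sense strand of each region, one base at a time, and count overlapping matches. An uninterrupted region of length L has L − 5 windows.

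4. Divide total matches by total windows for each region and species. Then divide each flank's density by the core density. A ratio above one indicates enrichment at that end.

5. Estimate uncertainty by resampling genes, keeping all four orthologues together. Report the cow and goat contrasts with pig and human, with intervals. Cow and goat share ancestry, so their agreement does not represent two independent evolutionary changes.

6. If you want a secondary test, shuffle synonymous codons and rescan. Expect this to be conservative, because enhancer signal carried by amino acid choice stays in the shuffled background.

Present the raw densities beside the ratios so that readers can see whether the flank or the core differs. Your result will describe predicted motifs, and showing that a particular site affects splicing would take an experiment.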